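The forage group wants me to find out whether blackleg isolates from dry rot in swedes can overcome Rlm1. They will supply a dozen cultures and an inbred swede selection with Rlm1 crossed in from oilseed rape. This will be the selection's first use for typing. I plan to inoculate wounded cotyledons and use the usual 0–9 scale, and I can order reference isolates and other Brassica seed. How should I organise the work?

Above all, I must put any isolate that scores high on this swede onto Topas Rlm1, beside the susceptible parent, before I call it virulent. The question is about the gene, and the swede's score will reflect the rest of its genome too.

In canola, Rlm1 responds strongly in Topas but weakly in a doubled-haploid Quinta line, where avirulent isolates sometimes reach 7 or more. That knowledge comes from canola cotyledons, and I don't know how this swede responds. If it is weak, simply calling means above 6 virulent could have the group abandon a gene that still recognises their isolates.

First I will order the homozygous Topas Rlm1 line and Topas DH16516. Columbus also responds well for Rlm1, but it carries Rlm3 too, so I could not tell which gene was behind a low score.

Next I will check each seed stock, swede included, with several known avirulent isolates and a virulent one. It has to be several, because the weakening varies by isolate and a single control could pass on a weak line.

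For the typing, I will use eight seedlings per line for each isolate, inoculate four wounds per seedling, and score every lesion at 10 and 14 days. I cannot rely on the early reading alone, as some avirulent isolates are already above 6 on weak lines by then.

High scores on the unvalidated swede go down as undetermined. Those isolates then go onto the swede, Topas Rlm1 and DH16516 together, for scoring at 14 days. If DH16516 does not exceed 8, I repeat with fresh inoculum.

My report will make no prediction about mature swedes in the field. It will call an isolate avirulent if Topas Rlm1 resists at roughly 2–5, virulent if that line is fully diseased, and unresolved if the score falls between.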